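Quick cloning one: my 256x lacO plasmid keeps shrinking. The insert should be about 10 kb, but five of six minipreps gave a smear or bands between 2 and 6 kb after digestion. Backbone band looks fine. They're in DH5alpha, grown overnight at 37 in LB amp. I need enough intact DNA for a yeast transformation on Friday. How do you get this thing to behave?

The array is almost certainly recombining in the bacteria, which happens even in recA strains like DH5alpha. Retransform your one good prep, assuming it shows the full 10 kb insert, into Stbl2 or NEB Stable and grow everything at 30 degrees. Stbl3 also works, but needs the extra miniprep wash because it is endA positive.

Pick eight to twelve small colonies, since the big ones often carry deletions. Grow 5 to 10 ml each in LB with 100 µg/ml carbenicillin or fresh ampicillin, and harvest before saturation. Digest every prep to release the insert and run it on 0.7% agarose, keeping those with a sharp 10 kb band and no ladder beneath. Pool the good minipreps, because scaling up gives deletions more time to take over, and freeze glycerol stocks from those same cultures.

Allow about three days. If you can't get the strain in time, use DH5alpha at 30 degrees and screen more colonies. Check your good prep's yield first, though, as about 1 µg of linearised DNA is enough for an integration and you may already have Friday covered.

The array can shrink in yeast too, so keep several transformants and choose those with bright dots once LacI-GFP is expressed, confirming by Southern blot if length matters.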